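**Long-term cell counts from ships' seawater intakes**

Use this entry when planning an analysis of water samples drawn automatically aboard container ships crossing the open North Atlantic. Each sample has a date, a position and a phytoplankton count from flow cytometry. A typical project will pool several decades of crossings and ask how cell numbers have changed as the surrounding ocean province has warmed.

Fit one temperature model to both your sampled locations and the whole province.

1. Extract sampled cell-months and the full province from one monthly 1° product, so only coverage differs.
2. Fit temperature = month effect + a × latitude + b × year to each. Adjustment alone is insufficient: in open North Atlantic towed-plankton records, sampled locations can stay flat or cool while the province warms. For intake samples, assume neither outcome.
3. Compare b and its 95% intervals. Use regional warming if they agree; otherwise report cell-count trends for the samples only.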